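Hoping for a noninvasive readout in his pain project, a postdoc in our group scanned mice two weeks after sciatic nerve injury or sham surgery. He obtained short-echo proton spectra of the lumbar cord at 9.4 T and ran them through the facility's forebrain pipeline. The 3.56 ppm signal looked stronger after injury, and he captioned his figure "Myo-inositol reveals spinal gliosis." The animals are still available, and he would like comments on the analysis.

The caption claims more than the data show. In mouse lumbar grey matter, most of this peak appears to come from glycine. It sits about 15 Hz from the nearest myo-inositol multiplet at this field, while cord lines are typically over 20 Hz wide, so neither inspection nor integration can divide them. The essential repair comes first.

1. Open the pipeline's basis set and add glycine if it is absent, keeping myo-inositol and matching both to the sequence. Otherwise glycine signal may be counted as myo-inositol. Fit as far as 4.2 ppm to capture the latter's 4.06 ppm resonance.
2. Verify that the voxels sat consistently in grey matter, since glycine content depends on tissue composition and its dominance cannot be assumed in white matter. Use an echo time near 14 ms, and discard spectra with water lines broader than about 28 Hz.
3. Repeat the fit with glycine removed and compare residuals between 3.45 and 3.65 ppm. Do likewise for hippocampal spectra, where its removal should matter little.
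4. Retain estimates with Cramér-Rao bounds no higher than about 15%, and give the number of injured and sham mice that qualify. If myo-inositol rarely qualifies, its change remains undetermined.
5. Scan phantoms and a few mice at an echo time around 30 ms. Scalar coupling suppresses myo-inositol there, while a weaker glycine signal should survive.
6. Compare creatine with water in both groups, so that a shifting denominator does not pass for a metabolite change.

The case for rising glycine comes from autoimmune encephalomyelitis and may not transfer to nerve injury, so these checks must decide. Until then, he should report a larger peak that is probably mostly glycine, with a possible myo-inositol contribution. He can credit the increase to myo-inositol only if its other resonances rise as well. The word "gliosis" should wait for astrocyte and microglial staining.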